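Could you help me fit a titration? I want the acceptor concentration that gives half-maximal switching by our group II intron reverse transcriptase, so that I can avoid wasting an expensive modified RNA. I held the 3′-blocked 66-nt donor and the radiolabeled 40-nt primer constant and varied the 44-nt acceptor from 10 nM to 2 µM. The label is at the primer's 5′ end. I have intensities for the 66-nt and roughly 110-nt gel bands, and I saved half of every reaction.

Sequence the longer products before fitting anything, and count only their acceptor-containing share. Your 110-nt band may include internal jumps into a second donor, as well as free primer that initiated at a donor end. The block does not reliably stop end entry either. Because acceptor competes with donor, this background can change along the titration and shift the midpoint, so subtracting a constant is only approximate.

1. At each concentration, measure the intensity I of every longer region. Excise it and prepare it for sequencing without an acceptor-specific primer.
2. Score c, the fraction of reads starting with a properly primed, full donor copy. Score a, the fraction of all reads where such a copy extends into acceptor, allowing a few extra junction bases.
3. Measure U, the 66-nt band together with its non-templated extensions.
4. Fit 100 × Σ(I × a) / [U + Σ(I × c)] against concentration.

About 100 independent reads fix a fraction to within roughly ten percentage points, so collect more where acceptor reads are scarce. The weighting is unvalidated and cloning can bias it. Add a zero-acceptor reaction as a rough check on the donor-derived signal.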